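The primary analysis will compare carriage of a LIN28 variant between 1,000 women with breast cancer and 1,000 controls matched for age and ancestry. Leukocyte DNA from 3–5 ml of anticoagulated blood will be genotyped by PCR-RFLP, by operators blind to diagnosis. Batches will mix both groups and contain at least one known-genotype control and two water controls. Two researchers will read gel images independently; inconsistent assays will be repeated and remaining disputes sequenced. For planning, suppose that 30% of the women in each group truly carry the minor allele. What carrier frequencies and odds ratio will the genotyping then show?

The gel reports whether an amplified fragment was cut, so anything that prevents cutting can imitate the allele that lacks the restriction site. Incomplete digestion is the main candidate, because it makes a cuttable homozygote look heterozygous, and two readers could agree on the same misleading band. If the minor allele is the uncut one, miscalling 2% of noncarriers would raise carriage from 30% to about 31.4%. If it is the cut one, partial digestion usually leaves carriers recognisable. A large shift would require widespread failure, which a known-genotype control containing the site should reveal. A cuttable homozygote is the most informative choice.

Could something in the patients' blood give a different signal? Inhibitors such as heparin generally cause weak or failed amplification, leading to a repeat rather than a wrong genotype. Tumour DNA is negligible beside the leukocyte DNA in several millilitres of blood, so it cannot appreciably change these germline calls.

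With no true association, producing a false one requires errors that differ between cases and controls. Mixed batches and blinded operators leave little opportunity for that, and the water controls cover reagent contamination. Any error shared by the groups would move both frequencies together and leave the odds ratio at 1.

You should therefore see about 30% carriers in each group, roughly 300 of 1,000, and an odds ratio close to 1.0. Sampling alone will usually put each frequency between about 27% and 33%, and the odds ratio between about 0.83 and 1.21. If your particular samples each contain exactly 300 carriers, the genotyping should recover very nearly that, giving an odds ratio of 1.0 with a 95% confidence interval of roughly 0.83 to 1.21. The procedure is suitable as planned.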